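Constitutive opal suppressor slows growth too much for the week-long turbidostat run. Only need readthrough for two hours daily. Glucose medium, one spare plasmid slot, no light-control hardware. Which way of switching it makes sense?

I'd use a TetR-controlled promoter with anhydrotetracycline, which is tight and works in glucose. Switching off is the hard part, since inducer only halves with each doubling.

1. Put tetR and the tRNA, with its processing flanks, on one compatible low-copy plasmid, and remove the constitutive copy. Choose PLtetO-1, whose operators aren't transcribed, since operator RNA left on a tRNA can inactivate it.
2. Test 2 to 100 ng/mL and choose the lowest effective dose.
3. Dose the vessel directly, allowing roughly 30 to 60 minutes for readthrough to build.
4. To end the pulse, pellet, wash and resuspend in warm medium. Expect a tail of a few generations, because tRNA is stable.

If daily washing is impractical, dilute tenfold and let the culture regrow. If TetR is already taken, use IPTG with lacUV5 and lacIq. That operator is transcribed and native flanks may not suffice, so add a hammerhead ribozyme that cuts immediately before the tRNA. Check a readthrough reporter daily, since mutants that lose suppression can take over.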